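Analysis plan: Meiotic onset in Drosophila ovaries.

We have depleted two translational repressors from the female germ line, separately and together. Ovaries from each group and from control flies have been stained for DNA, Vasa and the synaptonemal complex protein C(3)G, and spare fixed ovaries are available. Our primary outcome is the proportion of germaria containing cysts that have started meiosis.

Absent C(3)G will not by itself count as failed entry, because losing RNA regulators can remove a marker without stopping meiosis from starting. Worm gld-1 gls-1 germ cells, for example, lack detectable HIM-3 but enter meiosis as judged by phospho-SUN-1, falling nucleoplasmic REC-8 and crescent-shaped nuclei. That single genotype cannot predict what flies will do, so we will check each group independently for meiotic nuclear morphology and for gamma-H2Av foci in region 2. Where both indicate entry, we will score the germarium positive regardless of C(3)G. Each readout will be reported separately.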